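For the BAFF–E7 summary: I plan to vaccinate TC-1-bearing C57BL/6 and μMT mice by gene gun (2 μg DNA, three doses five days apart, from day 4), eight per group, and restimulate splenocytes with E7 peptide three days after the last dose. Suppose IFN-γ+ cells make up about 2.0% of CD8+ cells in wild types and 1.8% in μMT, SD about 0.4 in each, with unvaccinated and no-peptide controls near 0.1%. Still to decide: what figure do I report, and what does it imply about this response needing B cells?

Report E7-specific IFN-γ+ cells as 2.0 ± 0.4% of CD8+ cells in wild types and 1.8 ± 0.4% in μMT mice (mean ± SD, eight per group), alongside the 0.1% controls. These figures would mean that the vaccine does not need mature B cells to induce this CD8+ response.

Both strains respond at roughly 18 to 20 times background. Subtracting background gives 1.9% and 1.7%, so μMT mice retain about 90% of the wild-type frequency. The difference of 0.2 percentage points has a standard error of 0.2, giving a 95% confidence interval of roughly −0.2 to 0.6 and a p value near 0.3. A modest contribution from B cells remains possible, but a requirement for them would have brought the μMT value down towards the controls.

Could the μMT mutation also deplete CD8+ T cells and distort the comparison? It disrupts the membrane form of the IgM heavy chain, arresting B cell development while leaving T cell development essentially intact. The spleens are smaller and can hold fewer T cells in total, but the readout is a fraction of CD8+ cells, so having fewer of them does not itself lower it. Any T cell defect severe enough to impair priming would also push the μMT response down, making B cells look necessary. Here the response is nearly intact, so there is no substantial loss to misattribute.

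The result also makes mechanistic sense. Gene gun delivery puts DNA into the skin, where dendritic cells express or acquire the antigen and carry it to draining nodes to prime CD8+ cells.

The summary sentence can read: "BAFF–E7 vaccination induced similar frequencies of E7-specific IFN-γ+ CD8+ T cells in wild-type and μMT mice (2.0% and 1.8%), indicating that mature B cells are not required for this response."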